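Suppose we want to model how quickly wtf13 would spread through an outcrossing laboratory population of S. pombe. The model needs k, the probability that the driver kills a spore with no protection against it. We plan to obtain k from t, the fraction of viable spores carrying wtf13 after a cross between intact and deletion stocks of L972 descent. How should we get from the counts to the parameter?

Half the spores inherit wtf13 and survive. Among the rest, let a fraction s inherit wtf18-2, a protective antidote-only allele found in some supposedly isogenic stocks. Noncarriers then survive with probability 1 − k(1 − s), giving

t = 1/[2 − k(1 − s)].

With s = 0, t is nearly 0.9. When both parents carry wtf18-2, s = 1 and t is one half regardless of k. The obvious estimate, k = 2 − 1/t, therefore requires s = 0.

Sequence the closest antidote-only paralogs, whole, in both actual parents, delete wtf18-2 from any carrier, and then measure t for the model.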